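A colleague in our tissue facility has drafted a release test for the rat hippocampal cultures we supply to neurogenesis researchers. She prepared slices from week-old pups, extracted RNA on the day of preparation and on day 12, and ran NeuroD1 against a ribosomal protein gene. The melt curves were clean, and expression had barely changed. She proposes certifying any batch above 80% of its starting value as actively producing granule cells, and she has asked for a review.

A whole-slice qPCR value reflects both how many cells express a gene and how much each contains. It follows neuron production only while expression stays tied to newly forming neurons. For NeuroD1, that link can break in culture. Mouse slices can keep their initial mRNA level for two weeks while losing around 90% of their granule cell production, for reasons that remain unsettled. The proposed test could thus pass a batch that has nearly stopped making neurons.

The certificate should not rest on NeuroD1. DCX is the better candidate, with Hes5 as a second target reflecting the Notch signaling that maintains stem cells. The mouse evidence is slim and may not transfer exactly to rats, so she should qualify both as follows.

She should first collect untreated slices, four to six per sample, immediately after cutting and at about 1, 3, 7 and 15 days. Her fresh baseline is worth keeping, since much of the change comes within three days.

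For each sample, she should take ΔCt as target Ct less reference Ct, then compute percent of baseline as 100 × 2^−(ΔCt − mean day 0 ΔCt). As a provisional guide, both transcripts fall to around half by the third day and to a quarter or so afterward. Neuron production falls further than that.

Alongside this, she should give sister slices a 48-hour BrdU pulse beginning on day 0 or day 7, maintain them another 14 days, and score BrdU/Prox1 double-labeled cells per dentate area. A transcript that holds steady as those scores drop is disqualified. Uncultured rats' tissue of equivalent age and activated caspase-3 staining will address normal development and progenitor death.

Only then should she set a release threshold, and it will need rechecking whenever the medium or its additives change.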